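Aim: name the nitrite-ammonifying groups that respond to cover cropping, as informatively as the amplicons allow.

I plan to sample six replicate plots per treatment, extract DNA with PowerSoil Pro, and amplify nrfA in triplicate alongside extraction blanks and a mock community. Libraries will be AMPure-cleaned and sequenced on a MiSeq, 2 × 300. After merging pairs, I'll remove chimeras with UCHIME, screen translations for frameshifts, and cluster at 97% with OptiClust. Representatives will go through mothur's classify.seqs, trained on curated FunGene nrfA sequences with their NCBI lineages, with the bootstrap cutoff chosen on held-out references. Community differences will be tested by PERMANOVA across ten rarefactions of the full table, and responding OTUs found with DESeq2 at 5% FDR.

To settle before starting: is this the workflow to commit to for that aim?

An nrfA sequence must survive extraction, amplification, filtering and classification before its response can be given a name. Extraction and primer bias will miss some organisms, although broadly similar losses across treatments still permit comparison of those recovered. Blanks and the mock community help reveal contamination and distortion. Common nrfA amplicons are roughly 250 bases long, so reads may run into adapters, but ordinary overhang trimming during merging handles this.

Chimera removal and frameshift screening should discard mostly artefacts. Clustering at 97% may combine close relatives, yet preserves ample resolution for identifying groups. Rarefaction discards reads only for the community comparison, leaving the original counts available for DESeq2. A responding sequence therefore has a reasonable chance of reaching the final list.

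The larger loss comes when that sequence is named. The mothur classifier compares short nucleotide words with labelled references. Soil nrfA is highly diverse and sparsely represented by cultured organisms, and synonymous substitutions erase nucleotide similarity even where the protein remains recognisable. Many responders could consequently be left unclassified beyond a very broad rank. Tuning the bootstrap cutoff on held-out references limits false assignments, but cannot supply missing relatives, and those references are probably easier to classify than soil sequences. Horizontal transfer and divergent gene copies also mean that NCBI lineages do not map neatly onto nrfA ancestry.

Protein alignments retain more of this distant relationship. Placing a fragment on a tree built from full-length proteins can identify its gene clade and nearest known relatives even when no genus is defensible, although short fragments will leave some placements uncertain.

The workflow should be adopted with one change: name responders by phylogenetic placement of translated representatives on a curated NrfA reference tree, reporting clades with placement support and host taxa only where the clade is consistent. It is likely, though not certain, that classify.seqs alone would leave much of the recoverable identity unreported.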